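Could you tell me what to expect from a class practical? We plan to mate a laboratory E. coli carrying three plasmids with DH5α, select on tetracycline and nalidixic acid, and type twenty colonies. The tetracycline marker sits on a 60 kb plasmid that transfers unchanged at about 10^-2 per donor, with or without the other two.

You are viewing a donor with several plasmids through a single recipient, which can mislead when transfer is very rare. Selection may then pick up fusions or transpositions, and different recipients can yield different ones, for unknown reasons. Laboratories' results on this are mixed, so it is something to check in crosses near 10^-7 per donor or below.

For that to distort your sample, though, rearrangements would have to supply a fair share of the colonies. Your plasmid moves efficiently without help or alteration, so ordinary transfers will swamp them.

Go ahead with DH5α alone. Expect essentially all twenty colonies to carry the original 60 kb plasmid, possibly with a companion if either of the others is mobile.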